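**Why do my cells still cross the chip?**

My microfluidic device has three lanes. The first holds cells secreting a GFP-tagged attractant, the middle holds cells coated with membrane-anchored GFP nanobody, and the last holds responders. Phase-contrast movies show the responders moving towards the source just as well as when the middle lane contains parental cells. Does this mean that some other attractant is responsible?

**Best answer**

People commonly treat the nanobody lane as a working filter, but a trap that holds one tagged protein can let another pass. Your movies cannot reveal that failure. Look for GFP building up on the middle cells. If it is absent, try cells expressing the receptor isoform that binds your attractant, checking that they tolerate it. Confirm accumulation there and reduced uptake by responders at matched times and distances. This strategy comes from worm FGF and needs validating on your chip. It removes only some ligand, so continued migration alone would not implicate a second attractant.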